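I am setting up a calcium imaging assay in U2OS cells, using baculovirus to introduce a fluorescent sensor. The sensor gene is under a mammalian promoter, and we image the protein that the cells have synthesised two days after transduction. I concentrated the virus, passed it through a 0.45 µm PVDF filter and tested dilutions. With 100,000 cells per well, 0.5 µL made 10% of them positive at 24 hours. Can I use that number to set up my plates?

Yes, you can use both the number and the stock. Filtering concentrated baculovirus is a concern when the particles must bring in ready-made soluble protein beneath their envelope, because that delivery can collapse while the titre holds. Your U2OS cells make the sensor themselves from delivered DNA. Stocks used this way tolerate filtration, and your titration measures the activity you need.

1. Calculate the titre as 0.1 times the cell number, divided by the volume in mL giving 10% positive cells. Here, 10,000 divided by 0.0005 gives 2 × 10⁷ transducing units per mL.
2. Try a small range, such as 1, 3 and 10 units per cell. For 100,000 cells, add 5, 15 and 50 µL respectively, and leave one well untreated.
3. Image at two days, and pick the lowest dose that gives enough responsive cells with healthy morphology.
4. Scale that volume to the cell count in your assay wells.

Keep the final filtration in your protocol, and titre each new batch after it, as you did this time.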